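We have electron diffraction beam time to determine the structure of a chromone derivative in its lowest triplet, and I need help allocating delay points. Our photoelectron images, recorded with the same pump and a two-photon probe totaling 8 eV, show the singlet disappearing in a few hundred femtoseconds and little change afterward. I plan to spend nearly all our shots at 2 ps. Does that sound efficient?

Spread your delays out to tens of picoseconds or beyond until you have independently timed the arrival in T1. At 2 ps you might be measuring an upper triplet. If that state has a hole in a deep orbital, it will ionize mainly into a high cation level, and your images could miss its entire lifetime.

Start by computing configurations for all states along the route, singling out triplets with no low singlet analogue. Strip the excited electron from each to assign its cation level. Evaluate 8 eV − [E(cation level) − E(neutral excited state)] at that excited state's geometry. Negative or barely positive answers mean that your images may be blind there, though only an experiment can confirm a hidden step.

Before traveling, collect broadband transient absorption in heptane with the same pump. Use magic-angle polarization, subtract the solvent signal, and correct the chirp. Fit paired decays and rises sequentially, including the instrument response, and repeat in another solvent to help distinguish cooling. Put your main diffraction point several lifetimes after the last rise, keeping points on either side because gas-phase rates can differ severalfold or more.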